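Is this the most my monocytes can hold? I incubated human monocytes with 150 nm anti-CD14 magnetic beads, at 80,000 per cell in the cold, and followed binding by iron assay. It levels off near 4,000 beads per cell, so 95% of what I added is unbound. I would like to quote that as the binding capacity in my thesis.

Not yet, as capacity could be double that or more. Possibly only a small fraction of your beads bind well, and those are gone. Spin at 300 × g for 10 minutes, discard the supernatant, and give the cells the same dose of fresh beads for 30 minutes at 4°C. Repeat until twice-washed samples show no further gain, probably around three rounds, and quote that level. Treat antigen-negative cells alike to correct for sticking. Evidence across products is limited, so also try one incubation with matching total dose and duration.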